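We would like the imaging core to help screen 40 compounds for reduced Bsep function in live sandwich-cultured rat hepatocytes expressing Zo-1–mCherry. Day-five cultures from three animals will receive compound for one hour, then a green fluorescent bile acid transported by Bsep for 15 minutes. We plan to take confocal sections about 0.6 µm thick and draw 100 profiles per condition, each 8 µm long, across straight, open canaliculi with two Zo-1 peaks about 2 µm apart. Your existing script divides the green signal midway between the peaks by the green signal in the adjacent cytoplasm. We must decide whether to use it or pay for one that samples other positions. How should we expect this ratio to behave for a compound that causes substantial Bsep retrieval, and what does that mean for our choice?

I start with what the green signal represents. It is the transported bile acid, and the midpoint between two Zo-1 peaks across an open canaliculus lies in the lumen. Retrieving Bsep reduces export, so the lumen should gain less dye while the cytoplasm retains as much or more. The ratio should fall.

Could the midpoint miss the change? If I were imaging Bsep itself, I would need to distinguish the membrane from vesicles just beneath it. Here I want the destination of its cargo. The midpoint is about a micrometer from either peak, and a 0.6 µm section through an open lumen should sample it reasonably well. Blur may compress the difference but should not reverse it. If retrieved Bsep loaded nearby vesicles with dye, that would tend to raise the cytoplasmic reading and lower the ratio further.

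Could dye exported earlier conceal the effect? The compound has an hour to act before dye arrives, so there is no preloaded pool. The bile acid might itself encourage some Bsep insertion, but a 15-minute pulse shared with controls seems unlikely to erase substantial retrieval. The mCherry tag is also common to all conditions and spectrally separable. Collapsed canaliculi would spoil the midpoint reading, but the profiles are restricted to open ones.

I also wonder what else could move the ratio. Reduced uptake would dim both compartments, which the division partly corrects. Direct Bsep inhibition would lower it just as retrieval does, but both are wanted in a screen for reduced function. Leaky junctions could mimic a hit, although sampling other positions along the same profile would not reliably distinguish that either.

I would use the existing script. I am confident that substantial retrieval will lower the ratio relative to vehicle-treated cultures from the same animal, though less sure by how much. A low value should be read as reduced canalicular accumulation, without by itself identifying retrieval as the cause.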